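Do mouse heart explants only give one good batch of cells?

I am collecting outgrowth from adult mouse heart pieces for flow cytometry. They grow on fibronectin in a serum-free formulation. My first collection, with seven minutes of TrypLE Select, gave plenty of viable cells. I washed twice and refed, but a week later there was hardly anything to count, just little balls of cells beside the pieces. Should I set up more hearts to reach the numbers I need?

Counts like these arise from two events: cells leave the tissue, and then they attach and spread across the dish. Your little balls suggest that the second is failing. TrypLE probably took off the fibronectin along with your first batch, and without serum there may be no attachment protein to replace it. Extra washes cannot put it back.

Before using more mice, try restoring the coating after every collection. Rinse off the enzyme gently, cover the surface and heart pieces with 10 µg/mL fibronectin in saline for 30 minutes at 37°C, and then change to your complete medium. Alternatively, include fibronectin at 10 µg/mL when you refeed. Watch for cells flattening and migrating away from the pieces over the following days.

This explanation rests on sparse experience with human heart tissue, and not every setup shows the problem. Check it by dividing your tissue by weight between dishes with and without fresh fibronectin and comparing the second yield with the first. Filming an untreated dish also helps, because cells that come out and then retreat point to poor adhesion.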